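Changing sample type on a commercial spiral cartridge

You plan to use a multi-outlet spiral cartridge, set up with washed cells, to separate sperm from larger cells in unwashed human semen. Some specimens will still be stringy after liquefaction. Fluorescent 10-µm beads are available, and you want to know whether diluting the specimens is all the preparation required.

Compare beads spiked into your stringiest specimen, at working dilution, with beads in plain medium, running each once at identical flow. Much heavier carryover into the sperm outlet with semen signals trouble.

In double-spiral chips, highly viscous semen misdirects most such beads even at 50-fold dilution, although sperm yield looks fine. Rerunning the sperm fraction for four passes, discarding the rest each time, clears nearly all of them.

Neither effect is confirmed for your cartridge's geometry. If it fails the comparison, try four passes, persisting through the first two, and adopt them if beads clear while most sperm remain.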